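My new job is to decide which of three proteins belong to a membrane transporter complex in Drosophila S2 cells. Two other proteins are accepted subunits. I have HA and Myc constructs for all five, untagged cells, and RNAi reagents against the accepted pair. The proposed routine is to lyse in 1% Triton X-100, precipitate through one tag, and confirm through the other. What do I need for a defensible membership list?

The confirmation rule matters most. True subunits of the insect-stage *Trypanosoma brucei* ER membrane protein complex often pull down a partner that fails to pull them down. If my fly proteins share that behavior, the routine will shorten my list wrongly. Findings aren't uniform across labs, so my accepted pair must set the standard.

First, I'll solubilize crude membranes for native electrophoresis, which separates complexes whole. I'll borrow the trypanosome conditions, 1.5% digitonin and 4–12% gels, as a starting point. Each antibody gets an untagged lane, since anti-HA alone can produce a band resembling a complex. Shared bands won't count.

Second, I'll use a single extract of the accepted pair for a native blot and both precipitations. I'll load 1% of the input, 3–10% of each eluate for the captured protein, and the remainder for its partner. A precipitation without the tagged target and a blot for an unrelated protein will test specificity.

Third, I'll read that calibration. If the pair travels together but precipitates one way, I'll abandon the reverse requirement. If both directions work, any one-way candidate goes on to RNAi. If the complex collapses even in mild detergent, the gel can't judge membership.

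Fourth, I'll run each candidate next to an accepted subunit. A missing band means trying less detergent before I retag, reject it or call it merely associated. Even a sharp complex band can lack a subunit, as happens when dodecyl maltoside strips NDUFA4 from human complex IV.

Fifth, for doubtful candidates, I'll knock down an accepted subunit and run native and denaturing blots. A native band that vanishes while the protein remains supports membership. Lower total protein is weak evidence, since non-subunits drop too. An unchanged band excludes nothing, because assembly doesn't need every subunit.

Co-migration alone will stay provisional. I'll list each protein that reproducibly co-migrates and specifically co-precipitates in at least one direction.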